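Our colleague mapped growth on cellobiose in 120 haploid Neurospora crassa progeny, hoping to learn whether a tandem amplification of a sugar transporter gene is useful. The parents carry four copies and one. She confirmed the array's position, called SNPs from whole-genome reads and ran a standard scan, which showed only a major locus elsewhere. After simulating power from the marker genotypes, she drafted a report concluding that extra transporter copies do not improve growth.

The conclusion is premature because nobody counted copies in the progeny. Confirming where an array sits does not show that it was passed on intact. Repeats can be lost between unchanged SNPs, pulling the marker effect toward zero, and her simulations assume this never happens. Whether it happened here can be checked from her existing reads.

She should estimate each isolate's count from mean deduplicated depth over the repeat unit relative to single-copy flanks. The difference between haplotype means, divided by three, gives the retained fraction f. For a linear effect, the required sample grows as 1/f², so retaining a third demands roughly ninefold more progeny.

The essential reanalysis is a regression of growth on measured copies within each major-locus genotype, with confidence intervals and a note of poorly represented combinations. She should also test counts as categories for saturation, and repeat the regression among carriers of the amplified parent's haplotype. Confirmation needs matched, recounted strains in the responsive background, including a single-copy control. Because Neurospora can mutate duplicated genes during crossing, she should check that the copies remain functional.

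Meanwhile, the report should read, "No haplotype effect was detected."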